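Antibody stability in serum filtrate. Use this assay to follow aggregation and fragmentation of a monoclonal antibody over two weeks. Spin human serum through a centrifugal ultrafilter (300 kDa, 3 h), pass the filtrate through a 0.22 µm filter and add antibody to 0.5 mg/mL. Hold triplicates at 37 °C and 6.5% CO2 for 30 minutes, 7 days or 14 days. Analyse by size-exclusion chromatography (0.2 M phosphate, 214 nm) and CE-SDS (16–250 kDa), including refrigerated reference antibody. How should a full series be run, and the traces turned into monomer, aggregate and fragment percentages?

The percentages depend on which proteins reach the detector, so the trail starts at the ultrafilter. A 300 kDa membrane retains IgM and large lipoproteins, but albumin (66 kDa), transferrin (80 kDa) and much of the endogenous IgG (150 kDa) can pass. Fouling will reduce their passage, perhaps greatly, but serum contains roughly 40 mg/mL albumin and 10 mg/mL IgG. Just 1% albumin passage would almost equal the added antibody, and the 0.22 µm filter removes essentially none of it.

At 214 nm, all these proteins absorb through their peptide bonds. On size exclusion, serum IgG coelutes with monomer, albumin and transferrin fall among the fragments, and larger species overlap the aggregates. CE-SDS has similar overlaps, including serum heavy and light chains after reduction. A change of a few percent is only about 0.01 to 0.02 mg/mL, too little to recover reliably by subtracting a large background that itself changes during incubation. Refrigerated reference antibody cannot correct for this.

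The antibody can also leave the measurement by precipitating, sticking to the vessel or lodging on the column. Even modest losses could rival the soluble aggregate signal, so recovery must be tracked.

As written, the assay will give traces dominated or badly distorted by serum protein, with no valid antibody percentages. Prepare the filtrate with a 3 to 10 kDa membrane instead, and confirm that it is blank by both methods. Then run the triplicates with antibody-free filtrate at 30 minutes, 7 days and 14 days, checking pH and bracketing runs with the reference. On size exclusion, omit the late small-molecule peaks and divide the aggregate, monomer and fragment areas by their sum, reporting total area against the 30-minute sample as recovery. Report CE-SDS separately using migration-time-corrected areas, since SDS dissociates noncovalent aggregates. If serum proteins must remain, use labelled antibody with selective detection.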